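Dear colleague,

A nature video is meant to keep control volunteers neutrally occupied while others undergo a procedure that induces feelings of detachment. Yet watching it alone in dim light also makes people feel detached, possibly through passive immersion. The groups end up closer together, and the procedure looks weaker than it is.

What carries beyond psychology is that a baseline produced by an intervention may already contain some of the change under study.

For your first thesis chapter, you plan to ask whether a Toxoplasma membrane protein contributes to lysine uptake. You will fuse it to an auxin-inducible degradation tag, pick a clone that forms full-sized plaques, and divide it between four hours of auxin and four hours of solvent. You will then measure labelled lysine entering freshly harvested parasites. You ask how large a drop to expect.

I can't give you a size, but it could be smaller than the protein deserves. Your solvent-treated parasites are the video watchers. They carry the tag, which might hinder or destabilise the protein before any auxin arrives. Auxin would then remove only what function was left, and you might conclude that there was little to remove. Unlike the psychologists, you can't just swap the control activity, because the tag stays with the clone.

This is a suspicion for your system, but it has a close precedent. Plasmodium TetR-DOZI knockdown lines can grow well on anhydrotetracycline, which should keep the protein on, yet have impaired transport, probably from incomplete rescue. Equal results with and without it can then mean two defective arms.

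So don't rely on plaques. Measure absolute initial uptake per cell in the untagged parent and your clone, each with and without auxin. Check that the solvent-treated clone matches the solvent-treated parent before treating it as normal.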